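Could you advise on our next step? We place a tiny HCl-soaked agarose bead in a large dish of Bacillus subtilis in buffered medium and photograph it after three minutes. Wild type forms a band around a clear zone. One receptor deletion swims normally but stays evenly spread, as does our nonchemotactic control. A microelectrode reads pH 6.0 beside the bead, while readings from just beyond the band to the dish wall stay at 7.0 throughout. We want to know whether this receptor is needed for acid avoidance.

Complement the deletion and repeat your bead assay with independent cultures, including a salt-soaked bead as a control. If the band returns with the gene and salt does nothing, report that the receptor is required for acid avoidance under these conditions.

Band scoring can mislead when the dose acidifies the entire chamber, because a mutant may then fail to band despite sensing gradients well. Your background stayed at 7.0, so these cells faced a local gradient in otherwise unchanged medium. The usual interpretation holds, and you can keep your current setup.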